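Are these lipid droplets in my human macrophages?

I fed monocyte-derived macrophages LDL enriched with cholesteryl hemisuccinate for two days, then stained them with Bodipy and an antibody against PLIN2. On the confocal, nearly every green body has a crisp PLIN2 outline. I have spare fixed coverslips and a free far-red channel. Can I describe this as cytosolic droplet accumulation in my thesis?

Best answer: Add LAMP-2 to the stain and test the outlined bodies themselves for a lysosomal membrane. After this loading, PLIN2 can form convincing rings around lipid that other evidence places in endolysosomes. Draw an intensity profile across each body in a single confocal slice. LAMP-2 peaks flanking the Bodipy core mean an endolysosome, whatever PLIN2 shows. Call it a droplet only if it has PLIN2 and no LAMP-2 ring. The evidence comes from one mouse line and other labs' results are mixed, so check your cells against an acetylated LDL droplet control.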